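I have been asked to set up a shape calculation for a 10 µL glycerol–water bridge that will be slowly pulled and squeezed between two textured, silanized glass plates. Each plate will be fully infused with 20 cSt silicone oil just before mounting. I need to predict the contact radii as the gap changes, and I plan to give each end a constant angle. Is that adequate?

I would worry if an infused plate faced plain hydrophobic glass, because oil crossing the bridge widens the angle range on that glass instead of making it slippery. Both of my plates are well infused, though. Each end sits on a continuous oil film with negligible hysteresis, and there is no plain solid for the oil to reach. The usual treatment is right. I will measure one apparent angle on each plate, hold those angles constant, let both edges slide, and solve for the radii at fixed volume for each gap.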